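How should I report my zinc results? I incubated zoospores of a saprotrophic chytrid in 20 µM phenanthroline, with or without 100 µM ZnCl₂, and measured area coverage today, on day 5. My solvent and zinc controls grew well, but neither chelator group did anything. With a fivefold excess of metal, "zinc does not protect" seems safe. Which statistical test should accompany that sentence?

Don't throw out those plates. So far, you have seen that zinc does not restore growth while phenanthroline is present. It may still be keeping spores alive, because coverage cannot separate a stalled spore from a dead one. You can find out with about four more days.

Save today's images, then replace the liquid in all wells with medium lacking both chelator and added metal (1 mL per well in a 24-well plate). Treat the chelator-only wells exactly like the rest, as they show how much recovery happens anyway. Take another picture to verify that the spores stayed. If they float, centrifuge them gently and put them back.

Photograph again on day 9 without changing your settings, waiting longer if your isolate is slow. Look for actual sporangia, since precipitate also adds area.

For each date, subtract the chelator-only area fraction from the zinc-plus-chelator fraction. The test you want is that contrast in a beta mixed model. Include metal, chelator, time and all their interactions, give it random effects for wells nested within harvests, and apply a multiple-comparison correction. You need all four treatments in duplicate from at least three independent harvests, with metal present from the outset.

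If zinc leads only on day 9, write that it preserved the ability to recover. A lead on day 5 would have meant that it supported growth during exposure. If both groups come back equally, inhibition was reversible and you should increase the chelator. If neither returns, decrease it or shorten the exposure. Running 4, 20 and 100 µM helps locate an informative dose.

This delayed effect is not well established across species, and any rescue may be incomplete. Compare 20 mM MgCl₂ and CaCl₂ too, since other metals may protect. Even clear rescue would not demonstrate a metalloprotease target, as zinc may just be tying up the phenanthroline.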